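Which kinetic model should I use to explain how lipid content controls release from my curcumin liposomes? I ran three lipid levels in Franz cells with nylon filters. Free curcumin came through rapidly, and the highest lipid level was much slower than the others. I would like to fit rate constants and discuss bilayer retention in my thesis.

Before modeling, find out whether nylon caused the slowdown. Vesicles can associate with a filter that passes free curcumin readily, creating exactly that gap. Repeat the solution and every formulation, especially the richest, on nylon and wetted, pore-matched PTFE. Plot cumulative release against root time and compare slopes and lags (squared horizontal intercepts). Assay each filter after cutting it up and sonicating it in ethanol for 15 minutes. Between-filter rate ratios that change with lipid reveal interference. Reject a filter that slows, delays and retains more, and check the other's receptor for lipid before fitting models.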